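A neutralization panel can tell us whether one antibody shares the specificity behind its donor's plasma activity against HIV. Usually a strain counts as sensitive at 50% inhibition. But some antibodies level off below that, so real activity gets scored as resistance. A 20% threshold, shown by controls to exceed background, brings it back into view.

Notice what is general here. Set the entry requirement by the strong examples, and you erase the weak ones as a class.

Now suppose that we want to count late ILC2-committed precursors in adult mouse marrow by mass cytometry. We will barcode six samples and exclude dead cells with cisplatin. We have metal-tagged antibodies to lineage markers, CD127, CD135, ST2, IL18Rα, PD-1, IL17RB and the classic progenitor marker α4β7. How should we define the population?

Whenever you hear "classic marker", ask which cells earned it that name, because others may fall short. Here it was the uncommitted progenitors. An α4β7 gate would be our 50% line, and late precursors our partly inhibited strains. We would report the stage as far rarer than it is.

The remedy differs, though. The antibody needs a lower threshold, whereas we can drop ours altogether, since other markers identify the cells. We know from fluorescence cytometry that α4β7 declines as IL17RB arrives, and that IL18Rα lasts through commitment, going only after ST2 appears.

So define them as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, with no α4β7 gate. Metal tags may resolve dim signals differently, so check your boundaries against uncommitted progenitors for PD-1 and IL18Rα, and ILC2s for ST2 and IL17RB. Finally, overlay α4β7. It should be high on the progenitors and low on your targets.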